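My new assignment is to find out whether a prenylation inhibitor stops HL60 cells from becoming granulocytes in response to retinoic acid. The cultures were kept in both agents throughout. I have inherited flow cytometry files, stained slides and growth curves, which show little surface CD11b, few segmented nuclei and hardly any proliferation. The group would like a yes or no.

These data arise several steps downstream of gene expression. CD11b must travel to the membrane using prenylated trafficking proteins, and the nucleus must physically remodel. Continuous L-778,123 suppresses surface staining and lobing in cells that are still differentiating, so my two negatives could share one misleading cause. Growth arrest settles nothing, because an inhibitor alone can produce it.

I will therefore base my answer on Day 3 RT-qPCR for ITGAM, ITGB2 and JAML. I need untreated, inhibitor-only, ATRA-plus-vehicle and combined cultures, normalized to a reference gene whose stability I have checked. Induction well above the first two, resembling the ATRA control, means the program is proceeding. I can call a block only if induction also fails in viable cells.

Transcripts cannot establish function, so I will also give duplicate cultures 5 µM ATRA with inhibitor or vehicle, remove both agents at 24 hours, and test surface markers and respiratory burst on Day 3. Recovery counts even if nuclei stay round.

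This approach rests on one compound in HL60, and the trafficking explanation is inferred, so my own controls must support it.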